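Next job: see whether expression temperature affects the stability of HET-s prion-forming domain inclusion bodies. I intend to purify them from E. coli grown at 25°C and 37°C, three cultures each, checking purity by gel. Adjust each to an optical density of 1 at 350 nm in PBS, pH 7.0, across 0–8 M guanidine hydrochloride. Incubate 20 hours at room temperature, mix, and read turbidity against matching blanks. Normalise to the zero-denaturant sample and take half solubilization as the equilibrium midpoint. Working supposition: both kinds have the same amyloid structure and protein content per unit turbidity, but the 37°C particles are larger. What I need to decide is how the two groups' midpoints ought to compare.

The 20-hour reading is being treated as equilibrium, and amyloid can dissolve slowly near its midpoint. Any unfinished dissolution would push the apparent midpoint upward. To distort this comparison, though, it would have to affect one group appreciably more than the other.

Larger particles give little reason to expect that. Inclusion bodies are porous and hydrated, and guanidine should penetrate a micron-sized body in roughly seconds or less. The slow step is release of chains from the amyloid, which has the same structure in both groups. Any remaining lag should therefore be largely shared.

At equilibrium, half solubilization depends on the stability of the packing and on total protein concentration. The packing is the same by supposition, and equal protein per unit turbidity means that matching the optical densities also matches concentration. At this particle size, surface energy contributes very little.

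I expect the normalised curves to overlap and the 25°C and 37°C midpoints to agree within the scatter of the three cultures. Larger size alone should not make the 37°C bodies more stable.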